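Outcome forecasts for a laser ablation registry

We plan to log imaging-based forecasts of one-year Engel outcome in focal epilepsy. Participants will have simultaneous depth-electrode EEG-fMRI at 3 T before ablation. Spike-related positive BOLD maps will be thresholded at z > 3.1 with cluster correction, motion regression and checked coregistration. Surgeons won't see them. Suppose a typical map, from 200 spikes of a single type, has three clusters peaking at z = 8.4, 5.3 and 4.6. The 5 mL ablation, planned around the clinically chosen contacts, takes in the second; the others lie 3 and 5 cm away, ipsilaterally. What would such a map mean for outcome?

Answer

The tempting interpretation is that the strongest cluster marks the source, the laser missed it, and seizures will continue. That depends on whether 8.4 versus 5.3 really ranks the tissue by importance.

Chance and misregistration offer little explanation. Two hundred spikes of one type should give a reasonable estimate, and you have addressed motion and multiple comparisons. A 5 mL lesion has a radius of about a centimetre if spherical, so neither a small alignment error nor its thermal margin plausibly reaches a cluster 3 cm away. Propagation matters more, since spikes can drive BOLD responses in connected cortex that cannot itself start seizures. Three clusters therefore needn't mean three foci, although that alone wouldn't make the strongest one uninformative.

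What bothers me is the electrodes. Besides recording spikes, their metal distorts the magnetic field, and at 3 T gradient-echo images lose signal around the contacts, with partial loss potentially extending a centimetre or so. That is the scale of your ablation, which is planned around those very contacts. A z score measures response relative to noise, so the target is being measured at a disadvantage against any cortex farther from metal. Your 5.3 could be the surviving rim of a response whose centre is invisible. A sensitivity loss of about 40 percent would suffice to reverse the ranking, and neither more spikes nor better coregistration would remove that bias. The remote peak could still be a real untreated generator, particularly if it sits equally near contacts, but these numbers cannot establish that.

I would log this map at your centre's usual Engel I probability for that pathology and ablation site, without marking it as a predicted failure. I'm fairly confident the ranking alone is insufficient, and much less sure how this individual will fare. As one precaution, record local temporal signal-to-noise around each cluster and the targeted contacts, so that poorly seen tissue isn't scored as weakly active.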